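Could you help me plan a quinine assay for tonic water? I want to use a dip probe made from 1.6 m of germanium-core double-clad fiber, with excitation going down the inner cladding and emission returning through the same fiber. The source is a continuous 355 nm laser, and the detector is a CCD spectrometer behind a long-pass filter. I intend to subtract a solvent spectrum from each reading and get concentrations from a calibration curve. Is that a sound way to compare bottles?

Yes, blank subtraction suits this instrument. A fiber carrying ultraviolet light can glow at the same wavelengths as the sample, and your filter will pass both. With short pulses and a fast detector, the background in one fiber of this kind arrives ahead of the sample's light and can be gated away. Your laser is continuous, however, so both signals are present all the time. There are no arrival times to select, and adding fiber would not create any.

1. Let the laser warm up, secure the fiber and leave the launch alignment alone. Subtraction depends on the background staying the same between readings.
2. Degas the tonic water and dilute it in 0.05 M sulfuric acid. Prepare the quinine standards in that acid too, and keep some as the blank.
3. Choose an exposure at which the strongest standard does not saturate any pixel. Keep that exposure and laser power throughout.
4. Record the blank with room light excluded, using the same type of vessel and the same immersion depth as for the samples. This captures fiber glow, solvent signal and detector offset together.
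5. Measure the standards and drinks, rinsing the tip between them. Repeat the blank every few readings to follow any drift.
6. Subtract the nearest blank from each spectrum and integrate a fixed band around the emission peak near 450 nm.
7. Fit corrected signal against concentration over the linear range. Read off each drink and multiply by its dilution factor.
8. Compare your weakest sample with the scatter among repeated blanks. Subtraction removes the average background but leaves its noise, so switch to a low-fluorescence fiber if that noise prevents the precision you need.

Go ahead with the probe you have, and compare the bottles using blank-subtracted spectra.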